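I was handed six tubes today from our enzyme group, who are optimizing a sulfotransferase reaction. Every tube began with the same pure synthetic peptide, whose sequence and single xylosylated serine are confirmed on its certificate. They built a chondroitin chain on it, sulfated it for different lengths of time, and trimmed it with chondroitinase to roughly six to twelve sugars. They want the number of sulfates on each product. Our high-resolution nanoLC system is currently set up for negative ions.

Is there any reason to change polarity? There would be if these were unknown glycopeptides from tissue. Negative mode sequences peptides poorly, and switching takes cycle time from weak precursors. I would then run positive mode alone, identifying peptides by collisional fragmentation and counting sulfates from precursors, since loss in a gentle source appears limited.

Here, though, every product carries one known peptide. I have nothing to sequence, so the usual negative-mode measurement will do the job.

1. I will calculate the bare peptide's monoisotopic mass from the certificate, including any terminal modifications but excluding the xylose.

2. I will desalt the samples and collect high-resolution MS1 spectra with a gentle spray and no added source fragmentation. Sulfate can be knocked off in either polarity.

3. For each isotope cluster, I will read the charge magnitude z and convert the monoisotopic peak using M = z × (m/z + 1.0073). I will subtract 21.9819 Da for each sodium that replaces a proton.

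4. I will calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide and s counts sulfates. For these lengths, I will try k from zero to three and accept an integer s when the composition matches within 10 ppm.

5. I will ask whether the chain-building reactions included a xylose kinase. Phosphate is only 0.0095 Da heavier than sulfate, so any phosphoxylose must be accounted for before I report a count.

6. I will overlay chromatograms for species 79.9568 Da apart. Separated peaks support real products, while a lighter trace that exactly follows a heavier one may be a source fragment. If that looks substantial, I will soften the source and repeat the injection.

Then I will tabulate chain length and sulfate count for each reaction time. The instrument can stay in negative mode.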